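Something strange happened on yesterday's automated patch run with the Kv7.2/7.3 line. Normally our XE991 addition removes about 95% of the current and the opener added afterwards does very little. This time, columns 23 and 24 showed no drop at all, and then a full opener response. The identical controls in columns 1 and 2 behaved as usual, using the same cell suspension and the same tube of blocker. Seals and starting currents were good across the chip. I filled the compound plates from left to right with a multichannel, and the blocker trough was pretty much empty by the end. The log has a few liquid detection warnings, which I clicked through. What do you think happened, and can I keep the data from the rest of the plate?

Columns 23 and 24 almost certainly got little or no XE991. The trough ran low, the multichannel probably drew air, and the robot found empty or underfilled wells. Unblocked channels then responded fully to the opener. Normal controls in columns 1 and 2 clear the cells and blocker stock.

You can probably keep most of the data, but the shortage may have begun before column 23. Match the warnings to their wells and addition steps, and inspect the compound plate if you still have it. If every well was meant to receive XE991, plot percent block in filling order, row by row, since tips run dry unevenly. Keep the columns before block starts slipping from your usual 95%, and repeat the rest, plus any flagged wells. Retest any apparent opener hits near that boundary, because missed blocker would mimic activity.

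If XE991 went only into control wells, the test wells should be fine unless flagged. Either way, exclude columns 23 and 24, record why, and normalize to columns 1 and 2. Check that those controls alone pass your usual criteria, and rerun the plate if they don't or you can't locate the affected wells.

Next time, load the trough's dead volume plus about 20% extra, then spin the plate and check the levels before starting.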